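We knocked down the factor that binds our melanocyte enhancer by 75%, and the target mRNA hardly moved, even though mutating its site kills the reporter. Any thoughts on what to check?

My best bet is that the remaining 25% is enough to occupy the site. Check protein on a western, then do ChIP-qPCR at the enhancer. If binding persists, use a CRISPR knockout or a degron. Include a known target and intronic primers at 48 to 72 hours, since a stable mRNA can hide a drop in transcription.

The quickest way to separate the other causes is to run the wild-type reporter in knockdown cells. If it stays active despite lost binding, another factor probably uses the site, so knock down expressed relatives together (TFE3 and TFEB, if yours is MITF).

If the reporter falls but nascent transcript doesn't, other enhancers may compensate, or yours may control another gene. Silence it with CRISPRi and measure the neighbouring genes too.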